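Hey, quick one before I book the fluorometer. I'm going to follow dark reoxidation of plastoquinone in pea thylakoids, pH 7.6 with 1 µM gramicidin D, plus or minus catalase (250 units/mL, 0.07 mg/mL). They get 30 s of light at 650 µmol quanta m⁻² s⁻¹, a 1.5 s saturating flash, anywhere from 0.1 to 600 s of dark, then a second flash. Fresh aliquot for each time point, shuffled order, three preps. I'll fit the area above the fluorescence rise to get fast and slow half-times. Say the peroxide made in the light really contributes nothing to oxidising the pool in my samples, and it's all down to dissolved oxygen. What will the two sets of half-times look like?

If peroxide isn't oxidising the pool, removing it takes away nothing that sets the rate. Catalase does return some oxygen as it breaks peroxide down, but 30 s of light should make only micromolar amounts, against roughly 250 µM oxygen already dissolved in air-saturated buffer.

I did wonder whether the catalase could affect the membranes simply as added protein. However, 0.07 mg/mL is only about 0.3 µM of a large, water-soluble enzyme. At pH 7.6 both it and the thylakoid surface are net negative, and it has no ready access to plastoquinone inside the bilayer. People routinely put roughly ten times that mass of BSA or more into thylakoid buffers, so I wouldn't expect it to shift your kinetics.

You should see the area recover with the same fast and slow phases in both conditions. The curves should overlay, and both half-times should be the same with and without catalase, within the scatter of your three preps.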